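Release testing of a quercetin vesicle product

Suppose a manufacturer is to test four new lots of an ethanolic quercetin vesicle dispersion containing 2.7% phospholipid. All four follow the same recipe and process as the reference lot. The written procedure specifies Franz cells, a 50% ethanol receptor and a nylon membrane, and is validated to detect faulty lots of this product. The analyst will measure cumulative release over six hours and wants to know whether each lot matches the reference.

Membrane choice needs special care when different vesicle compositions are being ranked. Nylon and PTFE pass dissolved quercetin at similar rates, yet a lipid-rich ethanolic formulation releases about three times more slowly through nylon, enough to move it from first place to last. A development laboratory comparing such recipes in this receptor should therefore use PTFE.

These four lots, however, share one recipe. Each is compared with a reference of the same composition on the same membrane, so there is no order of compositions for nylon to upset. What the analyst needs is a test that responds when a lot is made badly, and the validation establishes that.

Prepare the nylon as the procedure directs, and run replicate cells for each lot and the reference with matching dose, temperature and stirring. Correct the cumulative amounts for drug withdrawn in earlier samples, then calculate the release rates. A second membrane material is unnecessary. Keep the validated nylon method, and pass or reject each lot against the established limits.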